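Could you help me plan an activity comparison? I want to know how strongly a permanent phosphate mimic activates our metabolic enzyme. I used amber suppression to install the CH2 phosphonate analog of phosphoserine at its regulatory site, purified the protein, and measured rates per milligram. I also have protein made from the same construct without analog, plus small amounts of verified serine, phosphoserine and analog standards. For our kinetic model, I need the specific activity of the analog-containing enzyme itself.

The usual first move is to check occupancy with a Phos-tag run that resolves phosphoserine from serine. That can smear the analog band, understate occupancy and exaggerate activation. Despite its pKa, the analog can migrate far above both forms. Run just long enough to isolate it, allowing the others to coincide, and check your standards, since few proteins have been characterized. Measure f = upper / (upper + lower). Then calculate analog activity as [measured activity − (1 − f) × background activity] / f. Your no-analog preparation supplies the background, provided it resembles the lower-band material and the molecules act independently.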